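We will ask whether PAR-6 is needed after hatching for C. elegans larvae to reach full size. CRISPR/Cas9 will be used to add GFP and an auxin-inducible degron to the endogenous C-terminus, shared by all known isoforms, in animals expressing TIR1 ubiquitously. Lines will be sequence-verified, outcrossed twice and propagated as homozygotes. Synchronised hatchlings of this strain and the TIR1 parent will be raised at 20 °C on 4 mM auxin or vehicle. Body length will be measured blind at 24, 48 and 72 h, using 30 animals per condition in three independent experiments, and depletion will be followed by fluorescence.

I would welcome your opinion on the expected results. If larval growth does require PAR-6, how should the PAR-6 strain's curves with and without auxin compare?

I picture a hatchling arriving on the plate with its epithelia already built using tagged PAR-6. Could the tag have harmed it before it meets auxin? PAR-6 is essential in embryos, so a line that propagates as homozygotes must retain substantial function. To hide the effect, the tag would need to stunt larvae nearly as much as depletion does, which seems unlikely and would show against the TIR1 parent on vehicle.

As the larva starts feeding, auxin enters and TIR1 should remove much of its PAR-6 within roughly an hour or a few. Maternal protein carries the degron too, so there is no protected reserve, and almost all growth still lies ahead. The animal stays on auxin, so new protein is also degraded. Auxin at 4 mM might slow growth slightly by itself, but the treated parent measures that.

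If PAR-6 is required, I expect the vehicle curve to track the parent, reaching roughly 1 mm or more by 72 h. The auxin curve should be clearly lower and flatter as somatic GFP disappears, probably separating by 24 h, with the gap widening at 48 and 72 h. A strong requirement would give a plateau at early larval size, possibly with deaths.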